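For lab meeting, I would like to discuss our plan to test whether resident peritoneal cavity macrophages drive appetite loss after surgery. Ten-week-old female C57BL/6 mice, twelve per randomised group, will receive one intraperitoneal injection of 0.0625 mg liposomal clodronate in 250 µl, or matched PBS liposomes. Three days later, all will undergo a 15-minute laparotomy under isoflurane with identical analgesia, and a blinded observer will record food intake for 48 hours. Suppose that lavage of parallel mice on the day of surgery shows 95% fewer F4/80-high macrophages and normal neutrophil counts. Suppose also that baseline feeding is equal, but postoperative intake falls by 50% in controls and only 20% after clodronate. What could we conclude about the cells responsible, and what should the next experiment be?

Our tempting reading is that cavity macrophages drive the appetite loss, so let's see what else could give this result. Equal baseline feeding argues against general sickness or a different starting point. Matched liposomes, anaesthesia and analgesia cover the procedure, while randomisation and blinding limit bias. Killing macrophages could provoke inflammation that blunts the response to a second insult. Normal neutrophil counts argue against continuing peritonitis, although they cannot exclude earlier conditioning.

The harder problem is where the liposomes go. Cavity macrophages compete for them with lymphatic drainage, and whatever escapes can reach the blood, liver and spleen. Omental macrophages are directly exposed too. Our low dose may limit this, but lavage samples only the cavity, so 95% depletion there tells us nothing about selectivity. Losing Kupffer cells or other tissue phagocytes could plausibly reduce the cytokine signals that suppress feeding and produce exactly the same result.

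We could therefore conclude that clodronate-sensitive cells contribute to postoperative appetite loss, but not yet that they are the cavity residents. Raising the dose to remove the remaining 20% fall would probably make attribution harder. Surveying other tissues would reveal additional candidates, but restoring only the cavity population would test its role directly.

Our next experiment should be that add-back. We would compare control-liposome mice given vehicle, depleted mice given vehicle, and depleted mice given a physiological number of purified resident cavity macrophages from congenic donors. Each group would have surgery and anaesthesia-only arms, so that sickness from the transfer cannot pass for rescue. If the cells restore the fall towards 50% only after surgery, we have good evidence for their role. If it stays near 20%, cells elsewhere become the stronger explanation.

We should take two precautions in parallel mice: confirm that donor cells survive until surgery, since residual liposomes might kill them, and count macrophages in liver, spleen, omentum and gut wall that day. We should expect some depletion beyond the cavity, with only moderate confidence at this dose, and regard rescue as an open question.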